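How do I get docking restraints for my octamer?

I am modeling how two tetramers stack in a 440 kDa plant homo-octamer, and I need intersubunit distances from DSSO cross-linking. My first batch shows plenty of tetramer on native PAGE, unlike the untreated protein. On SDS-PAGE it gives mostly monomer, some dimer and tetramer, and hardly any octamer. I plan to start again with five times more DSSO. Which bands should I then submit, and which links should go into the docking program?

Keep the first batch, because it may already hold your restraints. DSSO can make a weakly associated complex come apart during native PAGE even though it remains assembled in solution. Evidence for this is limited and your dissociation could be real, so settle that first by size-exclusion chromatography (SEC).

1. Regard the new tetramer band as provisional.
2. Choose a column that resolves 220, 440 and 880 kDa. Inject quenched and untreated protein at similar concentrations in physiological buffer. The untreated peak is your reference, since shape affects elution. If even that sample dissociates, use another solution measurement at your working concentration.
3. If the profiles agree, collect the treated peak for digestion. It may split again on a native gel, which is no reason to reject it.
4. If larger or smaller species appear, pool only cleanly separated octamer. Start over only if too little remains.
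5. Run reducing and nonreducing SDS gels with untreated controls to tell cross-links from existing disulfides. A faint octamer band is acceptable. The stacking surface may be small or lack lysines, and five times more DSSO cannot bridge a contact without suitable residues.
6. Digest the monomer and oligomer bands separately. Links in the reduced monomer lie within one subunit. Assign a link as intersubunit only when extracted ion intensities confirm that it is absent from the monomer, because searches often miss peptides that are present.
7. Map the links onto any available structure. Most should span no more than about 26 Å between alpha carbons. Longer ones suggest flexibility, model error or contaminating conformations.

Dock with the confirmed intersubunit links, remembering that many may lie within one tetramer. Do not penalize a proposed contact for having no links. Also bear in mind that SEC supports the assembly state without proving that the conformation is unchanged.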